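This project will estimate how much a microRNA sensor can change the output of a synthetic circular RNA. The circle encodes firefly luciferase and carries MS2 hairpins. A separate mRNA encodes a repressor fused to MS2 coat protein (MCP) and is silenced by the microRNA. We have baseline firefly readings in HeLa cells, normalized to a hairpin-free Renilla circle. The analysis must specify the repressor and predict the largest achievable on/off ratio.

Repressor strength caps the ratio, so we will evaluate CNOT7 and DCP1A first. Both can repress tenfold or more despite the circle lacking a cap and tail. Defaulting to the circle-decay factor YTHDF2 could leave under twofold, judging approximately from plasmid-derived circles. Selection will follow measured activity, because even catalytically inactive CNOT7 represses. At 48 hours, we will calculate remaining output, R, as firefly/Renilla with effector divided by firefly/Renilla with Flag-MCP. The predicted ceiling is 1/R. Because supporting evidence is narrow, predictions will use our own R.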